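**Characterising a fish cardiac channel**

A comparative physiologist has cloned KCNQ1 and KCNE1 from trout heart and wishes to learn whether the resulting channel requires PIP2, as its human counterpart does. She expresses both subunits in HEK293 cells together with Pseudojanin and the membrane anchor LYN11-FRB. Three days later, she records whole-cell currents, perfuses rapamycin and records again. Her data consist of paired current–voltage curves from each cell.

Paired curves reveal only what changes during the recording. Pseudojanin, however, is catalytically active throughout expression and probably reaches membrane lipids from the cytosol. With its anchor present, it can leave a highly sensitive channel almost silent beforehand. This is not seen in every laboratory or with every channel, so it must be tested for the trout clone.

The essential control is a parallel culture expressing dead Pseudojanin plus anchor. Include channel-only and anchor-free Pseudojanin cultures as well. Choose 10–25 cells per group by fluorescence, however small their currents, and record without rapamycin at a fixed time after break-in. Express end-of-pulse and peak tail currents in pA/pF, then calculate at each voltage:

Basal inhibition = 1 − (mean test density / mean dead-control density).

A value near zero justifies comparing after/before ratios with those of time-matched dead controls. A substantial positive value is itself a finding, and means that the paired curves describe only the surviving current. Where too little survives for acute experiments, consider a voltage-sensitive phosphatase.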